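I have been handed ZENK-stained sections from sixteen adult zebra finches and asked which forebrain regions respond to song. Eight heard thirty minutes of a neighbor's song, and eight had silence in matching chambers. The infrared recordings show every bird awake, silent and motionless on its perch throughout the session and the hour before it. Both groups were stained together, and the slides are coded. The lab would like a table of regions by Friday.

Labeling like this arises when active neurons switch on ZENK, whatever made them active. Playback often sets finches hopping, even in darkness, and hopping induces ZENK around the song nuclei, where it can pass for a hearing response. That requires birds that moved, however, and these all sat still, both before and during the session. I have nobody to exclude and no movement to adjust for. I will count labeled cells blind, compare song with silence using all sixteen birds, and list the regions with reliably higher expression as hearing-responsive.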